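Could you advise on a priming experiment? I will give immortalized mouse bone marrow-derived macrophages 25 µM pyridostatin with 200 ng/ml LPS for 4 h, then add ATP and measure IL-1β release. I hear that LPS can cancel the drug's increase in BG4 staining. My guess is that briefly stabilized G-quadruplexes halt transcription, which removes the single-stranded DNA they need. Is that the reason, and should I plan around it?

Yes, plan around it. The loss is real in one mouse macrophage line, where cytokines are nevertheless suppressed, so check yours. Your explanation is possible but has not been demonstrated. LPS might instead reduce drug access to nuclear DNA, with cytokines falling independently of G-quadruplexes.

Before adding ATP, stain vehicle, drug, LPS and combination wells in three independent experiments, and report them all. An increase with drug alone shows activity without explaining any IL-1β loss. Make 4 h of drug versus vehicle in unprimed cells your stabilization control.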